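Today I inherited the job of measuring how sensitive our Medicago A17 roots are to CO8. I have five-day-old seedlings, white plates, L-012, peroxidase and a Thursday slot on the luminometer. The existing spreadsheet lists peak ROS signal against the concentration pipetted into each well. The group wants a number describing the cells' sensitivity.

I cannot treat the pipetted concentration as constant, because root chitinases may cut up half the CO8 in about 10 minutes. That would make the cells look insensitive.

I will give the segments 30 minutes in 1 mM acetazolamide to inhibit those enzymes, and put 1 mM into the CO8 mix too, since secretion continues during the reading. Slower loss should strengthen the burst. A solvent-matched series will run alongside, and each series gets its own blank and fitted maximum. I will hand over both EC50 values, noting that protection is only partial.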